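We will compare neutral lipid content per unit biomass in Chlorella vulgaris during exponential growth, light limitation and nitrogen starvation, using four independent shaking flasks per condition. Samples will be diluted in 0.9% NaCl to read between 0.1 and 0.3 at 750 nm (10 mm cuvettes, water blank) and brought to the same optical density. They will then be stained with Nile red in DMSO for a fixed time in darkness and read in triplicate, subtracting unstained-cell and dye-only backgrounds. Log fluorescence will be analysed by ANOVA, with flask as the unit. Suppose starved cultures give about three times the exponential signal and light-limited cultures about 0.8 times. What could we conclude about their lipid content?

If this experiment gave a wrong answer with clean blanks and tight replicates, I would look first at the optical density matching. Your backgrounds correct for stray fluorescence, but nothing checks that equal OD750 means equal biomass. At that wavelength you mostly measure scattering, which depends on cell size, refractive index and internal structure. Starved Chlorella accumulate starch and oil and thicken their walls, while light-limited cells tend to be smaller and poorer in reserves. All four flasks in a condition would share the resulting bias, so ANOVA would treat it as a real effect.

As a rough estimate, dry mass per OD unit could differ by tens of percent between these states. To erase the starvation result, those samples would need three times the biomass at the same OD, which is unlikely. To explain the light-limited result, they would need only 20% less, which is entirely plausible.

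The other unseen step is getting fluorescence from the lipid. Chlorella's wall restricts Nile red entry, even with DMSO helping, and pigments absorb some excitation and emission light. Subtracting unstained cells corrects neither. Pigment-rich, light-limited cells could therefore read low, while bleached, starved cells could read high from reduced absorption or low from poor penetration. These effects could readily account for 20% and distort the threefold ratio, but are unlikely to create all of it in dilute suspensions.

You could conclude that nitrogen starvation very probably increased neutral lipid per unit biomass, although threefold describes only fluorescence per OD. You could not conclude that light limitation lowered it, even with a significant P value, because 0.8 is compatible with unchanged or slightly higher content. To resolve that, measure washed dry weight per OD for each flask, and check the staining against extracted triacylglycerol in each condition.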